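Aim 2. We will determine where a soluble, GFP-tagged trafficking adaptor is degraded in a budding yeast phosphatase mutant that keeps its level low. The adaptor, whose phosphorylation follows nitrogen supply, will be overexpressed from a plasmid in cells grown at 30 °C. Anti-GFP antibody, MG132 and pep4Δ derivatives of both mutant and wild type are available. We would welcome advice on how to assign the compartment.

Review. With these materials, you will be tempted to delete one gene and credit whatever follows to its best-known job. But functions share machinery, so a deletion can disturb several, making the intended one look more necessary than it is. Pharmacologists meet this with a BRAF kinase mutation meant to prevent pairing: it also weakens the binding of some drugs, so a lost drug response exaggerates the need for pairs.

Your deletion removes vacuolar proteolysis, which also recycles amino acids, and your adaptor responds to nutrients. Deleting PEP4 can return such a protein to nearly wild-type levels with no sign that it enters the vacuole, possibly by altering the signaling that destabilizes it. Abundance alone could give you the wrong compartment.

Please write three measurements into the aim. Image all four strains with the vacuolar stain CMAC, scoring vacuole and cytoplasm separately. In the mutant that retains Pep4, look for luminal fluorescence and free GFP near 27 kDa. Compare gel mobility with and without phosphatase treatment, since reduced phosphorylation on rescue would suggest an upstream effect. Claim vacuolar degradation only if rescue comes with vacuolar accumulation and Pep4-dependent GFP release.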